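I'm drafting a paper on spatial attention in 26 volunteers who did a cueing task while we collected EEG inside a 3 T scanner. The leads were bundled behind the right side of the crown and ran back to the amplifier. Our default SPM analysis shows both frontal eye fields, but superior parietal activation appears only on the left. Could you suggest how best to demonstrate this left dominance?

Your leads ran over the very cortex that appears silent. They may have lowered its brightness enough for SPM to mask it out, and regional averages cannot recover untested voxels.

Start by viewing each volunteer's mask and mean functional image, plus the group mask, beneath that bundle. If you find dim but usable cortex excluded, take each volunteer's smoothed, normalised mean M and the across-volunteer average G. Multiply their smoothed volumes by G/M wherever M is safely above zero, then re-estimate individual and group models. Test dominance only once both parietal regions are covered.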